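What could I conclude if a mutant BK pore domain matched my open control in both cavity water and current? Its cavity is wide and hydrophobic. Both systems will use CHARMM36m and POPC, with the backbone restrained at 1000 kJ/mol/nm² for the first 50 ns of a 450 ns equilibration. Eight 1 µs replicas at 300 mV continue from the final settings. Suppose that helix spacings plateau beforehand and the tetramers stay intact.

**Best answer:** Seeing restraints alongside a hydrophobic cavity made me check your timeline. A model that can't move can't reveal a change that requires movement. Calcium-free BK, held by its backbone while current is measured, stays wet and looks open because its inner helices can't close in.

That requires the restraints to remain on, however. Yours end at 50 ns, having simply let the cavity fill. The helices then have 400 ns to settle, and remain free throughout the measurement.

So take the result at face value. Report that the mutant's relaxed pore domain conducts like the open control under these simulation conditions, giving the mean current and the spread across replicas.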